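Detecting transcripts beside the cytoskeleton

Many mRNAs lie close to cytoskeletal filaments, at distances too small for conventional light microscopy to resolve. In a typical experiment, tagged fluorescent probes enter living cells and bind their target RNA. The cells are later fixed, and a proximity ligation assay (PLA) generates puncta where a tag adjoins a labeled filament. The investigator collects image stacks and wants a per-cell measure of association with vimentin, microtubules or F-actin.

The customary choice is paraformaldehyde (PFA), borrowed from in situ hybridization to keep RNA in place, but it can leave contacts uncounted. For vimentin, 1% PFA produces less PLA signal than methanol followed by acetone, even when made in the stabilizing buffer BRB80. The solvents cause no detectable loss of probe signal, and immunofluorescence can look the same under either treatment. With hybridization already finished, select the fixative for the protein and judge it by PLA.

1. Return cells to growth medium for 15 minutes after delivering the probes.
2. For vimentin or microtubules, use 10 minutes of methanol and 2 minutes of acetone. By convention, both are undiluted at −20 °C and followed by three PBS washes.
3. For F-actin labeled with phalloidin, whose binding methanol disrupts, use 1% PFA in PBS for 10 minutes and 0.2% Triton X-100 for 5 minutes.
4. Titrate antibodies from two- to twentyfold below their immunofluorescence concentrations, and perform PLA.
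5. Image entire cells. Calculate frequency as puncta divided by probe volume, and overlap as the percentage of probe volume coinciding with PLA signal.
6. For any new antibody or cell type, test fixatives together on about 30 cells apiece, and replicate the experiment. Monitor probe volume for RNA loss.
7. Give every fixative two controls. Untagged probes should produce no more than about 0.2% overlap. Depolymerization should remove nearly all signal, and for vimentin this requires 6 mM acrylamide for 4 hours.
8. Retain the fixative with the most specific PLA signal that also preserves RNA and filament structure.

The resulting values are relative, because labeling is partial and fixation varies by target. Evidence for the solvent advantage is limited for vimentin and qualitative for microtubules. It does not separate fixation from permeabilization or cover 4% PFA, soluble proteins or probes hybridized after fixation.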